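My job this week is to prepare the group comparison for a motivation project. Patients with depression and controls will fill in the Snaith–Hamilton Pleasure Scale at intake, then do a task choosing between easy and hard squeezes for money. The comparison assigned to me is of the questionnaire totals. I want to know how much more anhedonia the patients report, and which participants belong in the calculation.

Seeing a grip task makes me think of people who take the hard squeeze every single time. In some samples they are much more frequent among depressed patients and make that group seem unusually willing to work for little. That varies by lab, which is why anyone analysing the choices should count them and compare results with and without them.

Does that touch my outcome? The trouble comes from their choice scores sitting at the maximum and feeding into a mean or correlation. I'm comparing questionnaire totals collected at intake, and no grip choice enters the calculation. Someone who later squeezes hard throughout still gives a perfectly usable account of their enjoyment. Dropping them would cost precision and leave me describing a selected part of each group.

So the ordinary analysis is right. I'll score the scale, handle missing items according to the protocol, look at the distributions, and estimate the difference in means with a Welch confidence interval. Everyone with a valid questionnaire stays in.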